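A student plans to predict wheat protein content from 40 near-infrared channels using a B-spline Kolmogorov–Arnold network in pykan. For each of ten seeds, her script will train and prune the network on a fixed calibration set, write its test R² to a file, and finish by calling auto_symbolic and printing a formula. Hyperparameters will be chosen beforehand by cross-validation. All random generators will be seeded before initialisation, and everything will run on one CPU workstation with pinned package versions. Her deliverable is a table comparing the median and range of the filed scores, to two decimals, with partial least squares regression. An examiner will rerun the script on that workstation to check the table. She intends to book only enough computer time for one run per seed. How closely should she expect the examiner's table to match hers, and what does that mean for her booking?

Each filed R² depends on the test spectra, their measured protein values and the state of the network at the moment the score is written. The data are fixed, so the two tables can differ only if something before that moment runs differently.

The obvious candidates are the initial spline coefficients and any sampling during training, but these come from generators seeded beforehand. Different seeds may give quite different scores, especially with strongly correlated infrared channels, yet the examiner will use the same ten seeds and should recover the same spread. Cross-validation is already finished, so it cannot choose new settings, and partial least squares is deterministic for fixed data and a fixed number of components.

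Arithmetic deserves a closer look. Tiny rounding differences can grow during optimisation, and pruning can magnify them if a node lies near the cutoff. Their main sources are GPU operations, different processors and changed libraries, all of which her setup excludes. Threaded sums and the least squares solver that pykan uses to fit splines can still vary slightly on a CPU, so identical digits all the way down are not guaranteed. To alter her table, however, a difference must move the middle or extreme scores across a rounding boundary at the second decimal. That is a modest risk, and greater for the range than for the median.

The most fragile step is auto_symbolic. It replaces each learned spline with a function chosen from a library, and near ties between candidates can produce very different formulas and changed predictions. Had she scored the network afterwards, those choices would be part of her result. But her script writes the score first, and the next run seeds a fresh network, so the symbolic step has no route into the table. The examiner could see a different printed formula and still confirm every number she submitted.

She can therefore be fairly confident that the examiner's table will match hers to the two decimals reported. One run per seed is enough, and she should make the booking as planned.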